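Because biological functions share equipment, disabling one often disables another, and makes the first seem more necessary than it is.

In the kinase Fes, one domain both binds partners and switches on catalysis by touch. Mutating its binding pocket can disturb the activating surface too, so lost activity possibly owes less to partner binding than it appears.

Similarly, a mutation that stops influenza polymerase binding RNA caps also loosens its attachment to a host protein. Its faster movement, easily credited to lost cap binding, probably comes partly from that detachment.

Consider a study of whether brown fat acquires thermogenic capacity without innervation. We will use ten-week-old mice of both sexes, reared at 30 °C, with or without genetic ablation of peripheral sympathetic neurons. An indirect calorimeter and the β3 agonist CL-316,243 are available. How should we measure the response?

The lesion is broader than the question, so a second loss could pass for the first. Fat innervation is the intended target, while cardiovascular innervation is the neighboring surface. Under the customary pentobarbital, such mice can respond weakly despite normal brown fat, probably because they cannot offset cardiopulmonary depression. The fat's dependence on nerves would be overstated.

Here the simplest remedy is to change the assay and keep the mutant. Record awake mice at 33 °C, acclimate them for 90 minutes, and inject saline as a handling control. When expenditure settles, inject the agonist subcutaneously at 1 mg/kg and follow it for three hours. Verify any deficit by ex vivo respirometry of fresh brown fat.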